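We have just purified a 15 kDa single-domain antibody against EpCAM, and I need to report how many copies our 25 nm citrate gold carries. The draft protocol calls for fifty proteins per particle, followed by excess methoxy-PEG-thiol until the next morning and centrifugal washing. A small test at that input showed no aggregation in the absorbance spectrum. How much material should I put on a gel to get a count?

With that draft, even a heavily loaded lane could be empty. Simply adsorbed protein may be undetectable after prolonged excess thiol and washing, despite being added beforehand at a subsaturating level. A sulfur-ended linker should preserve around half.

First couple your protein to a twentyfold molar excess of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate overnight in HEPES-buffered saline at pH 8.6. Allow the product two hours with bare gold, then backfill overnight, keeping all three stages at 4 °C. Wash by centrifugation. Not every group sees the adsorption loss, so carry a linker-free sample alongside to find out whether you do.

Count the washed particles at 450 nm using 1.1 × 10⁹ M⁻¹ cm⁻¹. At 25 copies each, 10¹² particles supply about 0.6 µg of protein. Strip that amount with DTT, heat in SDS for 15 minutes at 95 °C, spin, and load the supernatant. Stain fluorescently, with both free and PEGylated standards because PEG shifts migration. Divide moles of protein by moles of particles, and report an empty lane as below your faintest visible standard.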